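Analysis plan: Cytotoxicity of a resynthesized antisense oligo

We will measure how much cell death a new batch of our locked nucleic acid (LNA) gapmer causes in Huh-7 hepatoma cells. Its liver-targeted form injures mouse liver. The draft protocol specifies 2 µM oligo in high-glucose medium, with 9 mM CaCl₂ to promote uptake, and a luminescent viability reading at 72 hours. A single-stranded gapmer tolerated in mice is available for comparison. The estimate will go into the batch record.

Design amendment. We will add a galactose arm. In calcium-dosed Huh-7 cells, one LNA gapmer that is hepatotoxic in mice when liver-targeted kills markedly fewer cells in glucose than in galactose. A glucose-only record therefore risks understating toxicity.

Conditions. The added arm will use glucose-free medium containing 10 mM galactose, 10% fetal bovine serum and 9 mM CaCl₂. The glucose arm will match apart from its sugar. Each will include untreated cells, both gapmers separately at 2 µM, and cell-free blanks.

Endpoint. Within each medium, 72-hour viability will be (treated − blank)/(untreated − blank). Unhealthy untreated or tolerated wells will trigger adjustment of medium, calcium or dose.

A reviewer asks, "Why would the sugar matter, and does the plan rest on knowing?"

Probably glucose lets cells survive mitochondrial damage through glycolysis, although removing it under high calcium could instead increase uptake or general fragility. The plan needs neither explanation, because it measures discrimination directly. We will report galactose as primary if it separates the two gapmers better, and glucose otherwise.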